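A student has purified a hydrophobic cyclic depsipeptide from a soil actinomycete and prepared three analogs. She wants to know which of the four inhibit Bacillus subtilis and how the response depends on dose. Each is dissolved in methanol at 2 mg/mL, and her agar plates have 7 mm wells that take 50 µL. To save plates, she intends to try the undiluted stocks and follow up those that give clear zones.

**Question 1. What could her plan miss, and what should she load instead?**

It could miss an active compound entirely. Each undiluted well receives 100 µg. She is assuming that zones widen with dose or, at worst, level off when solubility runs out. Yet with this kind of peptide, a zone can be largest at a low dose and absent at ten times that dose.

She should begin with the parent at 0.05, 0.5, 5, 50 and 100 µg, always in 50 µL, alongside methanol alone. She should also note each concentration as mass divided by volume.

**Question 2. Suppose only the intermediate doses inhibit. What should her next plates contain?**

They should carry approximately doubling doses on either side of the best one, particularly across the interval where activity disappears at the top. Spacing should allow for the biggest pilot zone, whichever dose produced it, with room to spare.

She should also place the blank high doses beside an inhibitory dilution of the same stock. Clearing around that dilution shows that the stock works and the lawn responds.

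The analogs can first be compared near the parent's optimum, although none can be called inactive until it has been through the entire range.

**Question 3. What should she report, and what remains uncertain?**

She should plot every result, blanks included, and give three doses: the lowest active, the best and the highest active. A rising or plateau model must not span a decline. If a compound's zones increase throughout, the usual fit of squared zone width against log dose applies within that range.

Evidence for the decline is slight, and its cause, frequency and occurrence in liquid culture are unknown. She can look for precipitate and read every tube of a broth dilution series. Inhibition persisting at high broth concentrations would hint at a delivery problem in agar, without proving it.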